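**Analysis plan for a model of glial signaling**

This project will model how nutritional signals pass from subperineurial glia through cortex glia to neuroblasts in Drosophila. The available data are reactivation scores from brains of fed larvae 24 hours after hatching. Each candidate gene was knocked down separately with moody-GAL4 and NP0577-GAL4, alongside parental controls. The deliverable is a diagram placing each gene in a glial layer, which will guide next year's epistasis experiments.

Gene placement will wait until both drivers have been mapped. We expect moody-GAL4 to include almost half of neuropil glia along with most subperineurial glia, and NP0577-GAL4 to extend beyond cortex glia. Equating each driver with one layer could therefore put a neuropil signal at the brain surface and misdirect the epistasis work. These expectations are thinly documented and will be checked in our stocks.

1. Each driver will express histone-RFP at the screen's age, diet and temperature.
2. All Repo-positive nuclei in whole hemispheres will be classified by location and shape, blind to RFP. Totals far from 95–100 will prompt reinspection.
3. We will report coverage (labeled nuclei of a subtype divided by its total) and specificity (labeled intended nuclei divided by all labeled nuclei).
4. Each hit will initially list every substantially labeled population as a possible site of action.
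5. A gene will enter a single layer only after verified narrower drivers or GAL80 exclusion support that placement.

The diagram will include neuropil glia and mark unresolved assignments.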